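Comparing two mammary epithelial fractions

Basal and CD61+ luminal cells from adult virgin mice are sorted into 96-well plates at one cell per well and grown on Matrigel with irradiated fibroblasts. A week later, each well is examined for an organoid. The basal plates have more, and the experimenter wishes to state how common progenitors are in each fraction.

Organoids are seen only when large enough. Luminal clones tend to be small, so inspection can miss about half and make similar frequencies look different. Dissociate every well separately, including those that appear empty, and replate each into an adherent colony assay. After 6–7 days, call a well positive if it yielded any epithelial colony. Frequency is positive wells divided by wells assayed. Output per clone is colonies divided by the fraction plated. Report the two separately, because equally common progenitors can differ greatly in what they produce.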